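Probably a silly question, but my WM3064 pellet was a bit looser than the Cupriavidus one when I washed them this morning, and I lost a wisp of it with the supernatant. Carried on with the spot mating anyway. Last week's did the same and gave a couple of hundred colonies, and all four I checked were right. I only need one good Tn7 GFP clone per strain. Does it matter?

No, it shouldn't matter, and carrying on was the right call. A spot mating has far more donor cells than you need, so losing a wisp barely changes the ratio. Last week's did the same and gave you a couple of hundred colonies with four out of four correct, so even a tenfold drop would leave you plenty. Pellets often differ in firmness between species.

Plate as you did last week, on selection without DAP, and keep the leftover suspension in the fridge in case you want to plate more. Pick three or four colonies per strain, restreak them, and check GFP and the junction next to glmS before freezing one.

If the loose pellet annoys you next time, spin for an extra minute or two and pipette off the supernatant, leaving a little liquid behind.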